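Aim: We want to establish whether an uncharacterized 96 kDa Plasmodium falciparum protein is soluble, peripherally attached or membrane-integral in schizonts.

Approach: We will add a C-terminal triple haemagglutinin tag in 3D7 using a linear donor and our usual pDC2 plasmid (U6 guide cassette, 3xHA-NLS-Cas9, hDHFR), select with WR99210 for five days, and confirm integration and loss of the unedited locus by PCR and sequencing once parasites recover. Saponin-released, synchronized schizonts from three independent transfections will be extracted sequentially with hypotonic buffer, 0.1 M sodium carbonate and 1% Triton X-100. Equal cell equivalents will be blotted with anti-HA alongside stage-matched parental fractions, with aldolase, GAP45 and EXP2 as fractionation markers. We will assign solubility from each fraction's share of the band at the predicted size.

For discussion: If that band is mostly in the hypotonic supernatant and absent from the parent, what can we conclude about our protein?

Our protein may not be the only HA-tagged protein in these parasites, because the Cas9 on our plasmid carries the same epitope. The parent has neither, so a clean parental lane excludes cross-reaction with native proteins but cannot tell us which tagged product we are seeing.

Size helps considerably. Intact Cas9 should run at around 165 kDa, well clear of our tagged protein at about 100 kDa. However, a breakdown product retaining the N-terminal tag could run near our band, and schizonts are rich in proteases. Such a fragment could well be released by hypotonic lysis. If our own protein were scarce or poorly extracted, we might then call it soluble without ever having detected it.

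Stopping WR99210 after five days makes this less likely, since episomes tend to be lost without selection. It does not guarantee loss, though, and our PCR and sequencing examine the edited locus without telling us whether the plasmid remains. Three independent transfections do not settle the matter either, because all three receive the same Cas9.

The extraction itself is better covered. Incomplete lysis would leave aldolase in the later fractions, while membranes contaminating the first supernatant would bring GAP45 and EXP2 with them. If those markers behave, we can trust the fractions, although they say nothing about the identity of the HA band. Saponin also releases soluble contents of the host cell and vacuole, so our reading applies to the material retained with the parasite.

We could therefore conclude that the transfected schizonts contain a soluble HA-tagged species of the expected size. It is probably our protein, but we should assign it only in lines that have lost Cas9. We will use edited clones that have regained WR99210 sensitivity and are negative for Cas9 by PCR, one from each transfection. If the band persists in their hypotonic supernatants, we can be fairly confident that our tagged protein is predominantly soluble in schizonts.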